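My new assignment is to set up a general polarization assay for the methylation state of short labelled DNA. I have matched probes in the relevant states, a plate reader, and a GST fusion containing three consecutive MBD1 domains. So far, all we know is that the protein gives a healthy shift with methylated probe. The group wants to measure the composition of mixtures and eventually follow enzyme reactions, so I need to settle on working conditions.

Most people would begin with physiological salt and the least protein that gives a good shift. However, a shift only demonstrates binding, and I need a difference between probes. Around 150 mM NaCl, this fusion is essentially indifferent to methylation. Its multiple domains probably reinforce nonspecific electrostatic contacts, which more salt would weaken.

For fully methylated against hemimethylated DNA, I will therefore begin at 400 mM NaCl and 1.5 µM protein. The rest will be 10–20 nM probe, 20 mM HEPES at pH 7.4, and EDTA and DTT at 0.5 mM each. For fully methylated against fully hydroxymethylated DNA, my starting point is 300 mM and 0.5 µM.

Those values derive from a single sequence and have not held uniformly in other hands, so I need my own check. I will titrate both probes at several salt levels from 150 to at least 400 mM. The protein must reach several micromolar, or I could mistake weaker binding at high salt for failure. I will not rely on competitor DNA instead, because that alternative is untested.

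Next I will fit the dissociation constants and calculate r = Kweak/Ktight. I want a large r while the preferred probe can still nearly saturate. With excess protein near √(Kweak × Ktight), simple binding gives a window of (√r − 1)/(√r + 1) of the full span. Tenfold selectivity thus buys me about half.

I will then read mixtures containing 0–100% preferred probe after 10–15 minutes and require a linear response.

When we move to DNMT1, I will leave NaCl out of the reaction because it inhibits the enzyme. An equal volume of double-strength reader and salt will stop the reaction and free the probe for detection. Any inhibitors will get a counter-screen against equal parts substrate and product without enzyme. If we ever change constructs, I will redo the salt series.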